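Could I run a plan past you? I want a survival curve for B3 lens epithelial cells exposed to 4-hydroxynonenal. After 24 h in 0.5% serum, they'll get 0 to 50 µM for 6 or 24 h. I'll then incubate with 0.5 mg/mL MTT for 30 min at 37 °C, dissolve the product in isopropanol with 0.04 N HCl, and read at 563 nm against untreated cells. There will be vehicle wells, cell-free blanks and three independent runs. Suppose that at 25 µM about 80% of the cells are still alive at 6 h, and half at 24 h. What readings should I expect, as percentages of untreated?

My first expectation is about 80% of untreated at 6 h and about 50% at 24 h. Living cells reduce MTT to formazan and dead ones essentially don't, so blank-subtracted absorbance should follow the number of survivors.

What could pull those apart? MTT really measures reducing activity, and 4-hydroxynonenal reacts with thiols and can impair dehydrogenases, so a living but stressed cell might make less formazan. To change the picture, though, the survivors would have to lose a large share of their activity. A 10% loss per cell would only turn 80 into 72 and 50 into 45, which is comparable to ordinary variation between runs. Lens epithelial cells also clear this aldehyde through glutathione conjugation, oxidation and reduction, so much of the dose should be gone before you add MTT. Some lingering impairment is possible, particularly at 6 h, but I have no reason here to predict a large gap.

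Then there's the denominator. If untreated cells kept multiplying while treated ones stalled, the 24 h figure would exaggerate killing. After a day in 0.5% serum, however, growth should be slow, assuming you keep them in that medium during exposure.

Is 30 min long enough? It will give lower absorbances than an incubation of several hours, but treated and untreated wells get the same time, so that cancels in the ratio. Acidified isopropanol dissolves the formazan and turns any phenol red yellow, and 563 nm is close to the formazan peak. Your blanks cover the background, and the vehicle wells cover the solvent.

So I think the simple reading holds. At 25 µM, expect roughly 80% at 6 h and roughly 50% at 24 h, perhaps a few points lower, with vehicle wells near 100% and the 24 h curve falling below the 6 h curve as the dose rises. I'd run it as planned.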